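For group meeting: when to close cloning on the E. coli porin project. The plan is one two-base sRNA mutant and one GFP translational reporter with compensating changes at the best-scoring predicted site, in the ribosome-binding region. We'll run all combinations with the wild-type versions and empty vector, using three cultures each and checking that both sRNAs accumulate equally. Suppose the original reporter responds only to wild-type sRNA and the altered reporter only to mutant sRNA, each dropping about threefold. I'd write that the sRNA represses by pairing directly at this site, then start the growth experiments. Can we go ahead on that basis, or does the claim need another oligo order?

I want to know whether anything other than pairing could produce this reciprocal pattern. The sRNA might act through another regulator, or tie up Hfq and alter the reporter indirectly. Either route could explain repression by the wild type and its loss in the mutant. Neither readily explains why the mutant sRNA regains activity only when the reporter carries the complementary bases, while the wild-type sRNA loses it.

The two-base change could destabilize the sRNA, but accumulation is being checked, and repression of the altered reporter would show that the mutant is functional. Changes in the ribosome-binding region could shift basal translation or folding, but each reporter is compared with its own empty-vector control. A threefold drop in the altered reporter also shows that it is expressed and can still be regulated. Effects on growth, plasmid copy number or GFP maturation should not switch with sequence complementarity.

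Could the sRNA also bind somewhere else on the message? Possibly, but if a second site were sufficient for repression in this construct, the mismatched combinations should retain some response, and they do not. The repressed message might be blocked from ribosomes, degraded or both, yet the proposed sentence does not depend on which. Likewise, a reporter leaves open how strongly the native porin responds at natural sRNA levels, but that is a separate claim that another point mutant would not settle.

If the results come out as described, with a threefold effect consistent across the three cultures, I would be confident in writing that the sRNA represses by pairing directly at this site. No further oligo order is needed, so close the cloning and start the growth experiments.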